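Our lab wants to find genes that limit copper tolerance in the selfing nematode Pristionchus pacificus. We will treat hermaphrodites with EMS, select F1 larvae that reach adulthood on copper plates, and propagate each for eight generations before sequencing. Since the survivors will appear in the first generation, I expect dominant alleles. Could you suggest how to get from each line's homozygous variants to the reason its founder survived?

An F1 survivor is heterozygous for all its new mutations, so its tolerance can come from two recessive alleles acting together. Such pairs allow iodide survival in C. elegans, where a line can also fix one allele and lose the other. That loss is inferred from one isolate with linked mutations, so treat it as an open possibility in Pristionchus. Your homozygous list would miss a lost or still segregating partner, even if its best gene rescued the line.

1. Preserve each founder's first descendants before any backcrossing.
2. Sequence that material and retain heterozygous calls.
3. Recreate the leading allele by CRISPR in unmutagenized worms. Score heterozygous and homozygous hermaphrodites beside wild type at the screening dose.
4. If only homozygotes tolerate copper, map the trait in the early stock and disrupt candidates in the interval, including heterozygous ones. Compare double heterozygotes with both single heterozygotes, expecting only the double to survive if you have the pair.

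Move your sequencing from generation eight to the first broods, and credit a single gene when one recreated copy reproduces the founder's tolerance.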